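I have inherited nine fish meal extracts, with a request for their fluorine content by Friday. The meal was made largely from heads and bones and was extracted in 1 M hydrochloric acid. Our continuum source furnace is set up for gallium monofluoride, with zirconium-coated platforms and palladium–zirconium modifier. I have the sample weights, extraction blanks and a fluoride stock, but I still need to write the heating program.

Bones mean calcium and phosphate. My instinct is to drive those salts apart at 1600 °C, but with excess gallium and modifiers, GaF needs only 1200–1300 °C. Going that hot could lose me a fifth of the signal to calcium, probably as CaF, while adding false absorbance from phosphate. I cannot count on those errors cancelling, and standards in water would show neither.

I will pyrolyze at 500 °C, step a standard and an extract through vaporization temperatures of 1000–1600 °C, and settle just past the peak, presumably at 1300 °C. Those error sizes are only loosely established, so I will test known fluoride with and without my own calcium and phosphate levels.

Next I will dilute toward 0.1 mg/L, which also weakens acid suppression, and add a 0.1 mg/L spike at matching dilution. Using integrated absorbances, my diluted concentration is 0.1 mg/L × (A_sample − A_blank)/(A_spiked − A_sample). That cannot undo spectral overlap, so a crowded background means diluting again. Finally, I will compare against the electrode, remembering that it detects only fluoride.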